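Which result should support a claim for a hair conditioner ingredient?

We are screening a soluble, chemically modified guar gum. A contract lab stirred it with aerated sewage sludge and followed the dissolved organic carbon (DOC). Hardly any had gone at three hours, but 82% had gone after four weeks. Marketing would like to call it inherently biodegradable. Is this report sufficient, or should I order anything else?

Order a respirometry test at inherent-test sludge loading, with initial and final DOC measured in the same bottles. DOC falls whether carbon is oxidized or merely sticks to sludge and glass. The three-hour sample says nothing about fragments released later, so true biodegradation could be much lower. Your gum may well pass, but these data cannot tell you.

Ask for washed sludge at 100–500 mg/L and 2.5–4 mg solids per mg test carbon, incubated for 28 days in darkness at a constant 22–25 °C. The replicate sealed bottles need pressure sensors, CO₂ traps and enough headspace oxygen, alongside blanks, reference controls and toxicity controls.

Calculate percentage biodegradation as 100 × (test uptake − blank uptake)/oxygen demand of the dose, using measured chemical oxygen demand if the formula is uncertain. Oxygen normally trails DOC by roughly 10–20 points because some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization. Base the claim on oxygen, and mention that this modified test is not standardized.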